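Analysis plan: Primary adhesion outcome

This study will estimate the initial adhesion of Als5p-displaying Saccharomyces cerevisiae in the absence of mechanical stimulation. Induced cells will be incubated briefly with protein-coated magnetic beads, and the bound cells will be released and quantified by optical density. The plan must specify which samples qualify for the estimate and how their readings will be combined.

Only never-centrifuged, unvortexed samples will qualify. Conventionally washed cells are ineligible because a single spin with gentle resuspension increases initial adhesion and aggregation about 1.7-fold in this system.

Cultures will therefore be grown in supplemented selective synthetic medium containing 2% galactose and 50 mM MOPS at pH 5.5. At an OD of at least 1.0, gently pipetted aliquots will be assayed directly in that medium for 10 minutes at 170 rpm and 24°C. Triplicates will be averaged within each culture, and the mean across at least two cultures will be the primary outcome.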